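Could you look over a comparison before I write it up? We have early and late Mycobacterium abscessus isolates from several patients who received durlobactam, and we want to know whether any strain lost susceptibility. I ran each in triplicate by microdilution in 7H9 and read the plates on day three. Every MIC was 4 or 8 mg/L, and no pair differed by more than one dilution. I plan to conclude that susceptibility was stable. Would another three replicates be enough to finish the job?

Broth MICs for durlobactam can stay within one dilution of baseline even when M. abscessus has become highly resistant on agar. With PonA1 loss, the hidden rise can exceed sixteenfold. Extra replicates cannot fix that, so put the effort into agar dilution.

Pour 7H10 agar into 48-well plates with doubling concentrations from about 1 to at least 128 mg/L, including drug-free wells. Spot 15 µL of each culture at an OD600 of 0.05, running each pair beside the type strain, which should read about 8 mg/L. After five days at 37 °C, record the lowest concentration without visible growth. Validate that temperature and endpoint locally, and settle how to score haze and stray colonies first.

Call reduced susceptibility when the late agar MIC is at least four times the early one in independent runs. Sequence those pairs for relatedness and ponA1 changes, remembering that an intact gene does not exclude resistance.

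This working threshold rests on one laboratory strain background, and its clinical meaning is unknown. Until you have agar results, write that broth testing cannot exclude resistance.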